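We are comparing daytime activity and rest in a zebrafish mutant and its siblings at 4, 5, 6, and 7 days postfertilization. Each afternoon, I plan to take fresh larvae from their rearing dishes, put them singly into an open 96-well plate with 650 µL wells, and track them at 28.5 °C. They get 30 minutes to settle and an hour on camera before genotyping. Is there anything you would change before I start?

Your open plates are fine. Plate handling becomes a concern when larvae stay in the same wells for days. Evaporation then concentrates the medium, and daily refills dilute it abruptly, which may weaken behavior. For those recordings, it is worth sealing with optical adhesive film and giving up the wells that catch bubbles.

Your experiment spans four days, but each larva spends only 90 minutes in its well. Little water will leave 650 µL in that time, and there is no cycle of refilling. Film would cost you wells for no expected gain, so proceed as planned.

1. Rear all larvae at similar density on the same light schedule at 28.5 °C, and care for all dishes alike.
2. Before the first session, use spare larvae to set the movement threshold in an open plate. Confirm against video that swims register and stationary fish do not, under the lighting you will use.
3. Each afternoon, load a clean plate with one larva per well and equal volumes of fresh, prewarmed embryo medium. Loading before genotyping keeps you blind and scatters the groups across the plate.
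4. Put the plate in the tracker, close the box, and allow the full 30 minutes for settling. Start at the same clock time daily, because activity varies through the day.
5. Record for the hour, following temperature and tracking from outside. You do not need to add water.
6. Inspect the larvae, exclude any that are injured or poorly tracked, and then genotype them.
7. Calculate each fish's activity and its time spent in still periods of a minute or longer. Compare mutants with siblings within each age.

For reassurance, weigh a filled, dry-bottomed spare plate before and after a session to confirm that little water is lost. Your results will describe afternoon behavior only. If you go on to follow the same fish continuously from day 4 to day 7, seal that plate.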